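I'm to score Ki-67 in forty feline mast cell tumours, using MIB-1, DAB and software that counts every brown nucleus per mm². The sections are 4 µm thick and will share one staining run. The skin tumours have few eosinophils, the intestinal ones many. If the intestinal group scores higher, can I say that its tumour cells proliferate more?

One signal decides what I count, across tissues with different inhabitants. A label only looks exclusive until it meets cells nobody checked, and then their contribution goes to the intended target. A mouse gene-deletion line meant for brown fat also acts in the brain's choroid plexus, which surveys of likely organs miss.

My unchecked cells are eosinophils. If they turn brown, the intestinal group gains counts without any extra tumour growth.

In canine mast cell tumours, granulocytes often stain weakly and nonspecifically, inflating even counts per area. For cats that's only my suspicion, so I'll inspect overlays in eosinophil-rich fields before concluding anything. If those cells are pale brown, I'll grade by intensity and report strong nuclei per mm², starting below 70 on a scale from 0 (darkest) to 255 and adjusting until granulocytes drop out. That should reduce the bias, but showing that the remaining nuclei are mast cells will take KIT and Ki-67 double labelling.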